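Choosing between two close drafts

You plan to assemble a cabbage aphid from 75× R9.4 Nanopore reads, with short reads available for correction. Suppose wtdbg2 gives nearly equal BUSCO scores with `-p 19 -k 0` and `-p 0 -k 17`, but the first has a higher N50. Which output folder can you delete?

Keep both for now. Compressed and ordinary k-mers can give different gene sets and breakpoints behind similar scores. This is known from one other aphid, so test for it in yours. List the BUSCO genes unique to each run, then align the contigs to see whether the weaker run fills real absences or spans breaks. If so, combine them in quickmerge with the more complete draft as query. Retain the result if it beats the best single draft after equal polishing, has little duplication and has joins that long reads confirm. Failing that, retain the single draft.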